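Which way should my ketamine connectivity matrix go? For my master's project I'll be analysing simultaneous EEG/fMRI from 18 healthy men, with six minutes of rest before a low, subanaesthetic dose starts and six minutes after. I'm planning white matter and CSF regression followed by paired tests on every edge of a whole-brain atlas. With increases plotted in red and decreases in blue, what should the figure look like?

Expect the significant edges to be mostly red. But denoise those very scans with independent component analysis (ICA) and you should get a much busier, mostly blue figure. The red probably includes drug-related artefact, while the blue may be exaggerated by lost neural signal.

A single panel would conceal this, so make three. Hold 24 motion terms and a 0.01 Hz high-pass constant. Panel one uses your current regressors. For panel two, also include the ICA noise time courses picked by FIX or a similar classifier. For panel three, scramble the phases of each of those time courses until it correlates below 0.1 with the real one, and include the scrambled set instead.

Now compare red and blue counts. Panel three should stay mainly red, showing that simply adding regressors doesn't explain the reversal. If it turns blue along with panel two, suspect nonspecific signal loss.

If all the panels lean one way, report that direction. If they don't, put them side by side in your thesis and say that the cleaning determines the direction.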